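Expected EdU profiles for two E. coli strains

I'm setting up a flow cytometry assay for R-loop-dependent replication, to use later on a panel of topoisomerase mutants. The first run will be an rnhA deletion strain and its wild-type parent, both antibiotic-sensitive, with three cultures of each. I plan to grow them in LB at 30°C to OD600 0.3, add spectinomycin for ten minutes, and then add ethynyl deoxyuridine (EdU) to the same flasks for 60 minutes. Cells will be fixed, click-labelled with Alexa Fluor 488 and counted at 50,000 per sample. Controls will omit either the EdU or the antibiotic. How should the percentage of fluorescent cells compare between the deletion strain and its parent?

You might expect many fluorescent cells in the rnhA deletion and few in the parent, because spectinomycin blocks new initiation at oriC while R-loop-dependent initiation continues.

However, forks already under way keep moving without protein synthesis. They need roughly an hour to finish at 30°C, and nearly every cell growing in LB has active forks. After only ten minutes of spectinomycin, both strains will still be replicating when EdU arrives.

Expect similarly high percentages in both, close to the no-antibiotic controls, although the mutant may be brighter. To separate them, give spectinomycin about two hours before adding EdU, and confirm that the parent falls to near the no-EdU background.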